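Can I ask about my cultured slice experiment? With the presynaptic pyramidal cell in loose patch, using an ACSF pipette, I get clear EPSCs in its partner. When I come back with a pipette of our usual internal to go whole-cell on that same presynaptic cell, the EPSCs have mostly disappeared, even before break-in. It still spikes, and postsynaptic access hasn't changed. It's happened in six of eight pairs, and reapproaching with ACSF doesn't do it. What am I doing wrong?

My best bet is that internal is leaking onto the slice as you approach. Its ATP and GTP may suppress transmission while leaving spiking intact, possibly because ATP breaks down to adenosine, which reduces glutamate release through A1 receptors. Potassium is the other candidate, since it can drive firing that depresses the synapse.

Use minimal positive pressure (try 20 to 30 mbar), approach once and quickly, and after sealing allow five to ten minutes for possible recovery before breaking in.

The mechanism isn't settled, so interleave approaches with your usual internal and one lacking ATP and GTP, in separate slices. If omitting them saves the EPSCs, front-fill your tips with that solution and watch for rundown. Approaching with usual internal in 100 to 200 nM DPCPX tests the adenosine route. If EPSCs vanish even without nucleotides, watch for presynaptic bursts during the approach, which point to potassium. Failing that, seal the presynaptic cell first, let the spill clear, and find its partner afterwards.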